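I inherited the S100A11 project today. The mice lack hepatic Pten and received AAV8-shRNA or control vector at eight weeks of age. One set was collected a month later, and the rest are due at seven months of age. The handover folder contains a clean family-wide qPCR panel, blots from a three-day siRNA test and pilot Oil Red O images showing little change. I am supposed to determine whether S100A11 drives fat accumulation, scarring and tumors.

The flat pilot does not worry me, since steatosis can take months to respond. What I lack is protein data from the animals. Continued S100A11 suppression can remove part of the liver's S100A10 protein, and neither validation in the folder would reliably reveal that. The evidence comes from a single model, so I need to see whether it happens in our hands.

My first job is to pull seven or eight pilot livers per group. I will run westerns for S100A11 and S100A10 with paralog-specific antibodies, alongside RT-qPCR on the same livers. I will normalize to loading or reference genes, then divide by the control-vector mean. If only the S100A10 protein drops, I will suspect post-transcriptional loss. If its message drops too, I will consider cross-targeting or transcriptional regulation.

I must repeat everything at the final collection, because a nearly complete knockdown can slip to roughly half.

Suppose S100A10 is low. Losing it tends to ease fibrosis, so I could give S100A11 too much credit for reduced scarring. Losing it also favors tumors in fatty liver, so equal counts could conceal opposing effects, although that masking is unproven. I will record number and volume separately and will not take equal counts to mean that S100A11 is irrelevant.

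For fat, I cannot even borrow a direction, because other labs disagree. I would need an S100A10-only knockdown group on our diet and schedule, ideally depleted to the same degree. I cannot just subtract its result, as the two losses may interact. To assign cause, I would bring S100A10 back to control levels during S100A11 knockdown and also try an independent shRNA.

Unless S100A10 proves preserved or is restored, my report will describe effects of the knockdown treatment. It will spell out the possible biases and say how steatosis responded to S100A10 knockdown alone.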